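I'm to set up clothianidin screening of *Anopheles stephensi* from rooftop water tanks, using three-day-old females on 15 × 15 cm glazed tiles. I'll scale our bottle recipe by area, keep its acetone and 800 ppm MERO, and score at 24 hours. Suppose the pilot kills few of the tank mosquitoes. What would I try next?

I'd be trusting a threshold outside the format it was set in, for a compound that relies on a helper. Such mixtures needn't keep their strength when moved, so survival could reflect the test itself.

Plain-acetone insecticides do carry over to tiles roughly by area. Those requiring MERO can lose about 10- to 200-fold in potency, a gap still unexplained. Even susceptible females would survive my pilot, and I could report resistance that isn't there.

So I'd turn to our susceptible colony and fix MERO first, since clothianidin is especially sensitive to it on tiles. I'd start at 2000 ppm, checking tolerance with MERO-only controls, then run fivefold dilutions from 500 to about 0.006 mg/m². After refining the curve on separate coating batches, I'd take twice the LC99.9 as a provisional dose and retest the tank mosquitoes beside the colony and standard bottles.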